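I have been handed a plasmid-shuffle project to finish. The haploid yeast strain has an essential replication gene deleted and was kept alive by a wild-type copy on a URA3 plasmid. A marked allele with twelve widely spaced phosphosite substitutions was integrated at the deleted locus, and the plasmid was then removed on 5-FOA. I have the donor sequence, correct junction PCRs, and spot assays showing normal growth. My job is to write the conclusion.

There was no second chromosome, but the covering plasmid offered wild-type sequence during integration. It could have erased substitutions without changing the junctions, and 5-FOA would favor any resulting viable partial mutants. I cannot tell how likely that is, so I will sequence the whole gene from several independent final strains before writing anything. Reverted sites count as untested. If they keep reverting, I will shuffle in the full allele, with its native promoter, on a centromeric plasmid, resequence after 5-FOA, and compare against wild type on that vector.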